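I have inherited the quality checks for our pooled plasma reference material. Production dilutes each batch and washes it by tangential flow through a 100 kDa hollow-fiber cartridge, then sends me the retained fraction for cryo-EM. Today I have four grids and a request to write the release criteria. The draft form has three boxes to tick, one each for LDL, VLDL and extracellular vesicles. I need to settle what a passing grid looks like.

The 100 kDa cartridge is the only separation this plasma gets. It holds back immunoglobulins and fibrinogen, and I cannot assume that washing clears all the albumin. Those proteins will overlap through the ice, making a grain that obscures LDL despite its abundance. The draft form would therefore fail sound batches.

I will require thin vitreous ice with discernible VLDL, which I recognize as filled 30–80 nm spheres lacking a bilayer. Granularity is allowed. Anything at 18–25 nm gets recorded as putative LDL. Vesicles, around 50 nm, should turn up only occasionally, so that box becomes optional. My pilot counts will set the VLDL threshold and the number of images.

A 35 nm size exclusion column would give us cleaner VLDL and vesicles, but it depletes LDL too. If production needs LDL sizes, I will request NMR.

I have only qualitative grounds for expecting masking, and none specific to hollow fibers. To check, I will image equal amounts of purified LDL in buffer and in our product.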